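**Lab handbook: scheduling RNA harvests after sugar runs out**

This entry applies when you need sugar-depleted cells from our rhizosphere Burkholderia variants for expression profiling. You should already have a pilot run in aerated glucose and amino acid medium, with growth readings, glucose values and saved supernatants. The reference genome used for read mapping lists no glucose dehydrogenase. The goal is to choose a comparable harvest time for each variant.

1. Measure gluconate and check for 2-ketogluconate in the pilot samples and starting medium. Whatever the annotation says, most of the glucose carbon may persist as gluconate.
2. Add both to glucose at every time point, because each retains six carbons. Sugar carbon consumed is six times the decrease in this molar sum.
3. Harvest once the sum is indistinguishable from zero. When glucose alone runs out, cells may still have many hours of gluconate left.
4. Time each variant separately, because even isogenic variants differ in how much gluconate they accumulate and when it peaks.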